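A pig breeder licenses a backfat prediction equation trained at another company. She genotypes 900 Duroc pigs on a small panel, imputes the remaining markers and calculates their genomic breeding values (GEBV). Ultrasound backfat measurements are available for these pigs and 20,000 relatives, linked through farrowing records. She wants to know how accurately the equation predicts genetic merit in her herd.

Imputed markers and recorded parentage can both contain errors.

1. Should the GEBV be treated as fully heritable?

No. Those errors create variation that does not follow the pedigree, sometimes halving estimated heritability.

2. What should she fit?

She should obtain accuracy as the GEBV–backfat genetic correlation from bivariate pedigree REML, estimating both residual variances and, because pigs have both observations, their covariance.

3. What would zeroing the GEBV's residual terms do?

Theoretically, independent noise multiplies accuracy by roughly √(GEBV heritability), while omitted positive residual covariance inflates it. Fitting both models checks this.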